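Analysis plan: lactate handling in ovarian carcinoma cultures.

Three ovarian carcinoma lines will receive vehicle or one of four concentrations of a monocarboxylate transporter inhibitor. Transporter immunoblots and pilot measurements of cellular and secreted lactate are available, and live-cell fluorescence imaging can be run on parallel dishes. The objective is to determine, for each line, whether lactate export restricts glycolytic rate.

The primary analysis will relate sustained flux to measured permeability, each normalised to vehicle. Concentration and cellular lactate are insufficient, because retained lactate can largely overcome partial inhibition, as it does in pancreatic cancer lines. Each line will be checked separately, since published findings are inconsistent: output can remain reduced in breast cancer and osteosarcoma, and lactate directly restrains mouse T-cell glycolysis.

Flux will be the secretion slope over 16 hours, excluding any lag, at matched density, volume, starting pH and strong buffering.

Permeability will be measured before and after that period by rapidly withdrawing a five-minute, 30 mM lactate load under continued treatment. It equals intrinsic buffering capacity times the initial rate of intracellular pH (pHi) increase, divided by [H⁺]in[lactate]in, taking [lactate]in as 30 mM × 10^(pHi − solution pH).

Medium pH and pHi will be recorded in every condition, because minor acidification from drug or medium inhibits glycolysis independently. Preserved flux will be classed as compensation, and proportional decline at constant pHi as supporting export limitation. Conditions with lowered pHi will first be assessed against an inhibitor-free flux–pHi curve.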